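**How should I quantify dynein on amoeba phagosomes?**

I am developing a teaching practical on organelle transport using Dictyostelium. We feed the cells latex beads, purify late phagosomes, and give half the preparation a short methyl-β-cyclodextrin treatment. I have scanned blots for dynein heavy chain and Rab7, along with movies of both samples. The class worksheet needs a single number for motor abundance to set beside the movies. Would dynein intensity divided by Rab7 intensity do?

**Best answer:** Load equal numbers of phagosomes, matched by optical density at 600 nm against a bead standard curve, and report each protein per bead from bands in the linear range.

On macrophage late phagosomes, brief cholesterol extraction strips roughly half the Rab7 and flotillin but leaves dynein attached. Your ratio would then double without any added motor. The dynein also becomes less clustered, and your movies could show failing transport with every motor present.

Findings vary between labs, and amoebae may differ, so measure retention over a dose series before writing the worksheet.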